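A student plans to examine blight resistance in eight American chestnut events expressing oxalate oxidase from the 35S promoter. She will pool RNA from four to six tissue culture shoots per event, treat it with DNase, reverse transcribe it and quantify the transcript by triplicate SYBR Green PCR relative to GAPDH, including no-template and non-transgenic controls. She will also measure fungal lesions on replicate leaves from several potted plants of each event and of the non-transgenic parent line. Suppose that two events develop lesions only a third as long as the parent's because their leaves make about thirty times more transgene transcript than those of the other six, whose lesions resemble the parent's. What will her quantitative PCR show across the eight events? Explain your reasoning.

Relative PCR assumes clean, amplifiable RNA and a steady reference gene. Chestnut is richer in tannins and polysaccharides than the cultured cells on which the method is easiest, so inhibition is worth considering. However, young shoots are comparatively tractable, all events share a background, and GAPDH corrects shared losses. Hiding a thirtyfold difference would require an event-specific error of nearly five cycles, which is unlikely with decent RNA and similar GAPDH values.

She is also relying on cultured shoots to represent potted leaves. The 35S promoter is active in both, and differences between events arise mainly from insertion site and copy number, which are retained after potting. Growth conditions might shift expression a few-fold and reorder similar events, but erasing this gap would take something like selective silencing, which is possible but not the expectation.

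Her PCR should therefore show the two resistant events well above the other six, by roughly thirtyfold, or about five cycles earlier after GAPDH normalisation. The exact ratio may differ from that in leaves. The six should show low but detectable expression, and the no-template and non-transgenic controls should give no specific transgene product. High expression will line up with the short lesions.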